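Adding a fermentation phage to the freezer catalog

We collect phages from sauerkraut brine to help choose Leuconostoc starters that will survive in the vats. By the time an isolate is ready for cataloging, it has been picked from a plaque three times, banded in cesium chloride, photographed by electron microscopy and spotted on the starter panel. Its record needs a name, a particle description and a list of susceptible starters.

1. Enter susceptibility under the stock number at first. Lookalike phages can stay together through all our purification steps, although how often is unknown.
2. Deeply sequence nuclease-treated particles from the assayed stock, and assemble all clean reads de novo. This is the deciding step, so inspect every viral contig, its coverage and the unmapped reads.
3. Count circular genomes with their own terminase, portal and capsid genes, since each indicates a phage. If one explains essentially all viral reads, name it and skip steps 4 and 5.
4. Otherwise, test several fresh single-plaque lysates with primers specific to each genome, because one plaque can hold both. Grow and resequence lysates with one marker. Catalog inseparable markers as co-occurring phages.
5. Check for integrases, repressors and excisionases, and test uninfected starter cells with those primers, since the host may supply a prophage.
6. Verify each cleared starter by dilution plating or rising titer, because clearing does not prove multiplication. For mixtures, use genome-specific qPCR to identify which member increases.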